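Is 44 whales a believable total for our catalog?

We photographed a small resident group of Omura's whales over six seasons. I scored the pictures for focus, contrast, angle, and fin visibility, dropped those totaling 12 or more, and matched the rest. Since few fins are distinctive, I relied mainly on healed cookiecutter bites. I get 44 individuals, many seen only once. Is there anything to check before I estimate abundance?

Your total may include duplicates, so reopen the rejects. On the usual fin scale, an oblique angle costs 9 points. Even with perfect focus, contrast, and visibility at 1 each, that photo hits 12. Yet oblique shots can be the ones that show bites best, probably because the recessed tissue catches shadow. Your cutoff protects fin outlines while removing scar evidence.

Restore everything with readable features, regardless of direction, distance, or a missing fin. Regrade for scars using only focus (1/4/9) plus contrast (1/3/9), and reserve the four-part total for fins. That same photo now scores 2, which is excellent.

Next, rematch, starting with the whales seen once. Merge plain-finned identities only if you and a second examiner agree on multiple body marks, including something conspicuous. Nobody can promise how many will merge, as the gain hasn't been quantified, so count the new confirmed matches yourself. Scars can last years, but check their persistence on your distinctive-finned animals.

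For capture-recapture, draw a separate set under uniform quality rules that ignore how heavily marked a whale is.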